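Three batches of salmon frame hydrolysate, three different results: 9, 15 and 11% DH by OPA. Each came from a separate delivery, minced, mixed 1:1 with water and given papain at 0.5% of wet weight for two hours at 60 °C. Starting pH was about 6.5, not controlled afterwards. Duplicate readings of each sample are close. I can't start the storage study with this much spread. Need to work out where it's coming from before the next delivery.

My best bet is variation between deliveries. Frames differ in meat, bone and fat, so dosing papain by wet weight changes the enzyme-to-protein ratio. Freshness matters too, since autolysis adds amino groups before digestion starts. Close duplicates only show that the reading is repeatable.

First I'll check the calculation, using measured protein for each sample and the same fraction, whole digest or supernatant, throughout. If I have retained mince, I'll measure its protein and time-zero OPA. If subtracting that baseline closes the gap, the difference was there before the papain. If DH follows papain per gram of protein, dosing is the likely cause.

Next come pH drift and temperature history, since bone content affects buffering and slow warming gives the fish's own enzymes time to work. I'll digest the retained minces side by side at equal protein and dose, held at pH 6.5 and 60 °C, with no-papain controls and one mince in triplicate. Scattered triplicates would implicate my handling or sampling. Without retained mince, I can run that triplicate on fresh shop-bought frames.

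For the next delivery, I'll dose by protein from one papain lot, start timing at 60 °C, hold the pH and stop at 90 °C for 15 minutes. If the spread persists, I'll pool and freeze the mince so the storage study starts from one uniform lot.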